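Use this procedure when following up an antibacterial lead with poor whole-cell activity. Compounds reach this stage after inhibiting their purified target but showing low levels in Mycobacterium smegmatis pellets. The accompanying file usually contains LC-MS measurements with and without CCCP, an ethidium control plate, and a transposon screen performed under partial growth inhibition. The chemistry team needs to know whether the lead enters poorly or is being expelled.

Never eliminate proton-driven transporters because CCCP failed to increase the lead's accumulation, even when the ethidium plate passed. Substrates may differ in gradient sensitivity, and dense suspensions or long incubations may blunt CCCP. Documentation of this failure is sparse, and its frequency is unknown. Repeat under matched conditions, log a flat result as "no detectable CCCP effect," and continue.

1. Select screen hits from all transporter families. Verify sensitization on knockdown, because screens produce false hits.
2. Allow 18–24 hours of inducible CRISPR interference to deplete the protein. Control for specificity with a non-targeting guide and knockdowns of relatives that did not score.
3. Then fix half of every culture in paraformaldehyde for one hour (2% for ethidium, 4% for mass spectrometry). Gross envelope damage survives this treatment, but active transport does not.
4. Qualify the fixed cells using ethidium. A known wall defect must increase accumulation in both halves, and CCCP only in the live half. Stop if either control fails.
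5. Assay the lead itself, initially at 20 µM for four hours, with two cold washes to remove external drug. Compute A = pellet signal / (initial medium signal × optical density), correcting both signals with the internal standard.
6. Compute separate live and fixed values of R = A(depleted) / A(undepleted) for each biological replicate, because fixing changes baseline accumulation. Record likely efflux when only live R exceeds one. When both do, record a likely permeability defect with efflux not excluded.
7. Test calcein AM for independent evidence on permeability. Expect no change for a selective pump, but remember that dyes can disagree.
8. Complement with the guide-resistant gene plus its operon partner, and separately with a comparably expressed transport-inactive mutant. If only the functional protein lowers A, the effect needs its activity. Do not substitute growth, which inactive protein can partly restore.

Tell the chemists that agreement supports efflux without demonstrating direct transport, and that redundant pumps can produce negative results. Do not rely on step 6 if metabolism drives the lead's uptake or degradation.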